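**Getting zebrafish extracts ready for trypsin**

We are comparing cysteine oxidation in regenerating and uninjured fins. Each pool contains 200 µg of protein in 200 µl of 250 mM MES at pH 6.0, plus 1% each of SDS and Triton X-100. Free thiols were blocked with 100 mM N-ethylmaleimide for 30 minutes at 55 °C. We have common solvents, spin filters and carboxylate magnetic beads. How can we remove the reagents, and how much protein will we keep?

Use the beads for SP3, in which ethanol drives protein onto their surface, and load your extracts at their present pH. Around 90% capture or better is a sensible starting expectation, and the N-ethylmaleimide can stay in.

You may be told to neutralize first, or that negative beads cannot hold protein coated in SDS. That argument can exaggerate losses severalfold, probably because capture depends on unfolded protein aggregating. Neutralizing also gives up the acidity you chose to protect thiols.

1. Shear the DNA, which otherwise hinders binding.
2. Mix each pool with 40 µl of beads at 50 µg/µl for five minutes.
3. Shake with 400 µl of absolute ethanol for five minutes, allow two on the magnet, and save the liquid.
4. Rinse twice with 80% ethanol.
5. Digest in 50 mM HEPES, pH 7.7, with trypsin and Lys-C, each at 1:100 by mass. Collect the peptides, elute again and pool.

Support for this comes from albumin and mammalian lysates, so try a spare fin pool first. Compare its saved liquid with known fractions of the input on a gel.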